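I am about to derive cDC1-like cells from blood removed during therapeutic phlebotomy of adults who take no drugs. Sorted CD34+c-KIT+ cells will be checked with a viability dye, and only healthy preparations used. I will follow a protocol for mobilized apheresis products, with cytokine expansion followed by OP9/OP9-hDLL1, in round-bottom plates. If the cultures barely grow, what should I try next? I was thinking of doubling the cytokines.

Most people would suspect that the sorter had killed the cells, but your viability check screens for that. Before changing doses, consider that the protocol was tuned on a different population. When cells from a new source grow badly, they may lack a kind of support that the recipe never supplied, and more of the existing ingredients need not replace it.

Your donors are not mobilized. A poor harvest could therefore reflect the culture conditions, and you might use up several donations on titrations or wrongly dismiss the blood as unusable.

Non-mobilized adult progenitors can fail at both of your stages, expanding little without feeders and growing poorly on OP9-only stroma. I would next try direct plating with human bone marrow mesenchymal stromal cells (MSCs), which probably support growth while OP9-hDLL1 provides the Notch signal.

Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, and seed 2,250 and 750 per well. Next day, wash gently and add 1,000 fresh progenitors. Use FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 ng/mL each, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL, replacing half the medium weekly.

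This can give about 100-fold expansion, roughly ten times the live yield on OP9/OP9-hDLL1, and a higher percentage of cDC1-like cells. The evidence is limited, and serum-free OP9 culture can also work, so keep OP9/OP9-hDLL1 wells alongside and count both between days 14 and 21.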